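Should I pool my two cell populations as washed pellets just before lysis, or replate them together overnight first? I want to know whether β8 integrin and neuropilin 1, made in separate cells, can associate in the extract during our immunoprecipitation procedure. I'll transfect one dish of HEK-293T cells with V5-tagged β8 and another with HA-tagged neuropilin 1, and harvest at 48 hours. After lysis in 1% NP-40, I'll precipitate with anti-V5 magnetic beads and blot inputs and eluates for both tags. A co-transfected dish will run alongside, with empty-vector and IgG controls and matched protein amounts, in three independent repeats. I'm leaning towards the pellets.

A dish of around ten million cells lysed in a millilitre gives a few milligrams of protein. If each overexpressed receptor reaches a hundred thousand to a million copies per cell, its concentration in the extract is roughly 2 to 20 nM. Pooling the populations halves that at matched total protein, which is modest beside ordinary variation in transfection, and the input blots will show it. A tight interaction could form during an incubation of hours, whereas a micromolar one would occupy very little of either partner and probably wash away.

Could the detergent keep them apart? At 1%, NP-40 is dozens of times above its critical micelle concentration, and its roughly 10 mg per millilitre comfortably exceeds the membrane lipid. The proteins should begin in separate micelles, free to collide. If detergent weakens their binding, that is a property of the very procedure being tested. Likewise, β8 needs endogenous αV, which may limit the amount of mature heterodimer, but the co-transfected dish shares that constraint.

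The useful comparison is the time available for binding before lysis. Washed pellets combined cold and lysed promptly have seconds to minutes of contact, with little organised adhesion. Overnight replating gives about a thousand minutes at 37 °C, during which the proteins could engage across cell junctions. A band from that sample might reflect complexes formed either between living cells or in the extract, so it would answer your question less clearly.

Nonspecific capture is covered by the empty-vector and IgG controls, and the co-transfected dish shows whether the procedure can recover a complex at all. With that dish positive, a pooled-sample band above the controls would support association after lysis. Its absence would mean no detectable association under these conditions, without excluding weak binding. Three independent repeats are reasonable for that distinction, and I see nothing that warrants another arm.

Pool the washed pellets just before lysis, as you were inclined to, and run the experiment as designed.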